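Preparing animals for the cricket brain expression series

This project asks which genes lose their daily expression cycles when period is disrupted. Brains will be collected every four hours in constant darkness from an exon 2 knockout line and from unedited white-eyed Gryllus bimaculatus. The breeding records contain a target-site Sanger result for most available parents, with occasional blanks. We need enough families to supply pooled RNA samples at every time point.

1. Verify two copies in every parent before breeding. This strain can carry a large period deletion covering exon 2, and Sanger sequencing passes carriers as normal. Homozygous offspring in control pools could flatten expression cycles and hide period-dependent genes. Use digital PCR for exon 2, avoiding the edited bases, against a single-copy autosomal reference. Retain ratios around 1 and remove those around 0.5.

2. Resolve each blank record, since it may represent a genotype. Amplify exons 1, 2 and 3 plus an unlinked locus. Repeated absence of just exons 2 and 3 suggests a deletion homozygote. Confirm through cDNA sequencing between exons 1 and 16.

3. Validate the dosage test here, because the allele is known from a single colony and carrier testing rests on general genetics. If available, offspring of a deletion homozygote and an intact animal provide one-copy standards.

4. Confirm that knockout breeders inherited the edit from both parents, because an edit paired with the deletion also reads as homozygous.

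5. Raise single-pair families and check their copy number and rhythms before collection. Once brains are pooled, an affected animal's contribution cannot be removed.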